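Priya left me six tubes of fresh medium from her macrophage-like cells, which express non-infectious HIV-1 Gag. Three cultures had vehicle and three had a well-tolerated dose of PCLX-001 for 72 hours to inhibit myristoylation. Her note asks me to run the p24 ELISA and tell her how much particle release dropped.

The ELISA alone could give her the opposite answer. Unassembled Gag apparently leaks out in soluble form, so p24 may roughly triple even as particles vanish, though that size comes from just one line. I'll clear the medium at 3,000 g for 10 minutes, save an ELISA aliquot, and pellet the rest through 20% sucrose at about 120,000 g for an hour at 4°C. Blotting equal proportions of the pellets and dividing treated by vehicle will answer her question. I'll report the ELISA separately as "total supernatant p24".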